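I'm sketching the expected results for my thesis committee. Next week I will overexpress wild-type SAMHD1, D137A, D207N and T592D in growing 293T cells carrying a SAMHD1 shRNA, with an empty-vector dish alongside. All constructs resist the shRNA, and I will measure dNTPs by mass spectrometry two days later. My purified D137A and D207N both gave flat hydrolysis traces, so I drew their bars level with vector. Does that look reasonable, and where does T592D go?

Lower the D137A bar to somewhere between vector and wild type, and mark its height as uncertain. Leave D207N beside vector, and draw T592D near wild type.

Your two flat traces have different causes. D207N damages the machinery for hydrolysis, whereas D137A damages the allosteric switch that turns it on. Mutants of the second kind can retain activity when overexpressed in cells, for reasons that remain unsettled. Present only D207N as your dead control, and blot to show comparable expression.

When the data arrive, express each mutant's effect on each nucleotide as R = (vector − mutant) / (vector − wild type). Use separate transfections for error estimates, and compare D137A with both ends of that scale. Differing from wild type does not make it inactive. If its R is positive, propose a plasmid titration and a repeat in knockout cells to examine abundance and help from endogenous protein.

Tell the committee that labs disagree on this pattern, and that you will check your ranking by single-nucleotide incorporation.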